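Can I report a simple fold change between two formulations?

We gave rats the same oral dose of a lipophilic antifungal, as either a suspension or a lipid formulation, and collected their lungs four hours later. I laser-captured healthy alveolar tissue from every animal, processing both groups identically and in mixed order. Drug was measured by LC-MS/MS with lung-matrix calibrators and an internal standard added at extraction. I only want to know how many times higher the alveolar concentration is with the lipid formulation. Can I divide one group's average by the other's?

Best answer: The usual approach is to divide the measured concentrations, and its weakness appears when they come from different tissue types. Microdissection can under-measure a drug by a different factor in each tissue, sometimes enough to reverse their order. Calibrators and internal standards added at extraction miss this because they never undergo sectioning or capture. Such comparisons need each tissue checked against conventional homogenates from the same animals.

Your samples, however, are all healthy alveolar tissue, containing the same drug and handled the same way. If the procedure recovers a fraction f, that fraction appears in both groups and cancels: (f × Clipid) / (f × Csuspension) = Clipid / Csuspension. You need no extra homogenates or correction for this question.

Go ahead with one value per rat. Take logarithms, calculate the difference between the group means and its 95% confidence interval, and exponentiate the estimate and both limits. Report the result as the fold difference in alveolar concentration at four hours.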